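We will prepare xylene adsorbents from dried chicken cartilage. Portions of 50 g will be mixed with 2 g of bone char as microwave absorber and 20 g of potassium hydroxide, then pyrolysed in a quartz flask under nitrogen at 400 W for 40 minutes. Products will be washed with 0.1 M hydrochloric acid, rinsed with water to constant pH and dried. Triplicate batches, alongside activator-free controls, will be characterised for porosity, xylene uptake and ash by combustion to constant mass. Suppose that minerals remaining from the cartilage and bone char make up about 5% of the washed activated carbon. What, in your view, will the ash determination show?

My first step is to work out how little mineral 5% represents. If activation and washing leave roughly 5 g of product, it is only 0.25 g, so a few tenths of a gram from elsewhere would matter.

The flask could supply that, because molten potassium hydroxide readily converts quartz to potassium silicate. The 20 g charge is about 0.36 mol, enough in principle to dissolve around 11 g of silica. Much will react with the cartilage or never touch the wall, although the resulting carbonate also attacks quartz at hot spots. Over roughly 100 cm² of contact, losing just 10 µm of wall releases 0.2 g of silica. I would expect at least that much attack during 40 minutes of heating to activation temperatures.

Would washing remove it? Some silicate will dissolve while the liquid remains alkaline, and neutralising all the base would take up to 3.6 L of the dilute acid, so early washes could carry some away. However, silica-rich reaction products dissolve poorly, and acid converts the remaining silicate into hydrated silica. That dissolves at only about 0.1 g/L, survives combustion and is not revealed by a constant rinse pH. Retaining 0.25 to 1 g would raise the ash to roughly 10 to 20%.

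I therefore expect ash above 5%, plausibly double or more, with the exact excess depending on wall contact and washing. It would be real ash, but partly derived from the flask, and the activator-free controls cannot correct for it because they lack the alkali. I would check the flask for frosting and mass loss, analyse the ash for silicon alongside calcium and phosphorus, and run the activation in a more alkali-resistant liner, such as dense magnesia.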